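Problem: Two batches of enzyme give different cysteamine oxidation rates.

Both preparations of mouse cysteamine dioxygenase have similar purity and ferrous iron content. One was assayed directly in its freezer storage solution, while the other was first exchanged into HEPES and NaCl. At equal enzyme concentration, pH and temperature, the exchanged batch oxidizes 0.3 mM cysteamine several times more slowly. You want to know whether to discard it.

Check the storage recipe for glycerol before blaming the protein. At 55%, glycerol increases catalytic efficiency approximately sevenfold, seemingly by favoring cysteamine binding through both amine and thiolate. Buffer exchange removes that benefit.

Reassay both batches without glycerol and at 55% by volume, counting carryover, with gentle aeration and enzyme-free blanks. This also tests the explanation, which has limited supporting evidence. If the matched rates agree, keep both batches and specify glycerol content in the protocol. Restoring only 5% will barely help, and adding sucrose, PEG-200 or BSA as stabilizers will reduce activity.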